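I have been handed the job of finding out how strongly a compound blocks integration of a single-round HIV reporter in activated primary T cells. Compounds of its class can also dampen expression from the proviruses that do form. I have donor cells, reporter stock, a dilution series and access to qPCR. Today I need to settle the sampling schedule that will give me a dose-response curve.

My instinct is to wait out the unintegrated DNA, but these cells keep dividing. Those expressing the reporter seem to get outgrown, so my control would lose proviruses while silenced cultures kept theirs. I could miss real inhibition entirely.

I will therefore harvest around day 3, run nested Alu-LTR qPCR against a single-copy gene, and fit treated copies divided by vehicle copies. Since outgrowth has only been inferred, I will resample around day 7 and calculate late over early copies at each dose. If that fraction climbs with dose, my late counts reflect persistence as well as integration.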